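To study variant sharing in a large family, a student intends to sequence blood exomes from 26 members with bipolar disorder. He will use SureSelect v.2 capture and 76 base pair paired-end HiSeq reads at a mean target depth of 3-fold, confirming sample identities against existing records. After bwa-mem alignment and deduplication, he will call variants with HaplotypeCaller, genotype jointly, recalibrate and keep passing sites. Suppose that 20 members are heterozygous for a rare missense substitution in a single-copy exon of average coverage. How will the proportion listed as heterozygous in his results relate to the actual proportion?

The step I would look at hardest is sampling both alleles at 3-fold depth. Each carrier supplies on average only 1.5 reads per allele, so under a Poisson approximation each allele has a 22% chance of being missed. Both appear in only about 60% of carriers. Roughly 17% show only reference reads, 17% show only variant reads, and 5% have no reads. Duplicate removal and uneven capture can worsen this.

Joint genotyping should establish that the site is variable, because the family pools about 30 variant reads, but it cannot supply an individual's missing allele. Recalibration filters sites, so a passing site can still contain many wrong genotypes. Base errors could create false carriers, but at well under 1% per good base across roughly 18 noncarrier reads, they will not offset the losses.

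His results will therefore substantially understate the proportion. Expect roughly 12 of 26 listed as heterozygous, about 45% and possibly fewer, against the true 77%. The other carriers will appear as homozygous reference, homozygous variant or missing, and a genotype quality filter would remove still more. He should sequence to around 30-fold or deeper, or genotype candidates directly in all 26, before judging sharing.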